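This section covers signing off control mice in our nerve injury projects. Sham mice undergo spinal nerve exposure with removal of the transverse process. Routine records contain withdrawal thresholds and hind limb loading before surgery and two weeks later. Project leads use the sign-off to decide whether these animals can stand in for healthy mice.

1. Grade responses from 0 (none) to 4 (licking or biting) across mouse-appropriate forces extending well above threshold, because normal thresholds and loading can conceal hyperalgesia.
2. Calculate endpoint minus preoperative area under max(mean grade − 1.2, 0), from preoperative threshold to the strongest filament. Fixed limits exclude previously innocuous forces.
3. Compare operated-side changes with those of naive mice, because retesting alone shifts scores. Sign off only if the difference's confidence interval excludes a meaningful excess.
4. Pilot the scale here first, because the evidence comes from rats and is mixed.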